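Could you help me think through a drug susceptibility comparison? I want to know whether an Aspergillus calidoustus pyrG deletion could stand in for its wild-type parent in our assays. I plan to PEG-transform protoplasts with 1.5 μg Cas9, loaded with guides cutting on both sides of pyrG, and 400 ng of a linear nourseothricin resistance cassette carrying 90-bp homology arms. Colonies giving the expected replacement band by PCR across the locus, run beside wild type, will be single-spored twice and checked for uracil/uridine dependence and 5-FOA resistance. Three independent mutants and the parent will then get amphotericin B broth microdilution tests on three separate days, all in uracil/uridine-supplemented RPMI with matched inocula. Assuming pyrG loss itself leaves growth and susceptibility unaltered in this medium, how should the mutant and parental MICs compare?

Cas9 cuts out pyrG, and the homology arms direct the cassette into the gap. Extra copies can insert elsewhere, unseen by your locus PCR, but one would have to disrupt something affecting amphotericin B susceptibility, such as ergosterol synthesis, to shift the MIC. Such genes are a small share of the genome, and three independent mutants are very unlikely to share that accident. Nourseothricin acetyltransferase itself does not act on polyenes.

All three mutants should therefore match the parent, with MICs identical or within one twofold dilution and no consistent shift across days. That result would support using the deletion as a stand-in for amphotericin B testing in supplemented RPMI.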